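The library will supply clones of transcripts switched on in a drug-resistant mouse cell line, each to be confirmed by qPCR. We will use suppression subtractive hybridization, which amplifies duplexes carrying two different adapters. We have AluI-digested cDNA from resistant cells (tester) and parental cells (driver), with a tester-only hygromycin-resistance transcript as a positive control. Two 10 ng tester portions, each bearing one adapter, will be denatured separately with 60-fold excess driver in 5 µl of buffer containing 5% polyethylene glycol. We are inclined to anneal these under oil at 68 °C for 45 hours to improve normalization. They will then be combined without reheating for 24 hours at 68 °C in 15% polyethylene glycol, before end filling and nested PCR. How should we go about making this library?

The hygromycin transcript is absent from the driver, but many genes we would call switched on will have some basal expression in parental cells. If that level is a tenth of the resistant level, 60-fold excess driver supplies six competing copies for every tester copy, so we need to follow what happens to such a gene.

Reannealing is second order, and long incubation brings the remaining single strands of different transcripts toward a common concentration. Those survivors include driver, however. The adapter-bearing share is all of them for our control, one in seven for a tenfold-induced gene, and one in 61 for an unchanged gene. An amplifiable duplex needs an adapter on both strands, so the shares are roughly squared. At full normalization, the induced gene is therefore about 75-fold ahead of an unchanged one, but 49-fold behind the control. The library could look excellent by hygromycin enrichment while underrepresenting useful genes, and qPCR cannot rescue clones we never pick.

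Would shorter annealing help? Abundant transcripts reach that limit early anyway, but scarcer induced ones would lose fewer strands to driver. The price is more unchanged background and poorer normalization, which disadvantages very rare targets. That is a poor trade when we want transcripts that are switched on, since those with little parental expression are the ones subtraction favors. Weaker recovery of modestly induced genes is an ordinary limit of the method.

A better reason to shorten the incubation would be if the surviving strands could no longer find partners. After 45 hours, annealing has slowed greatly, and simply mixing the portions would not speed it up. Here, however, polyethylene glycol rises from 5% to 15%. The extra crowding raises effective concentrations and drives the remaining strands together just when duplexes with two different adapters can form. Combining without reheating preserves the first subtraction, while oil limits evaporation.

We should make the library as proposed, with 45 hours for the first hybridization and 24 hours in 15% polyethylene glycol for the second, followed by end filling and nested PCR. Before cloning, we can check that hygromycin is enriched and a housekeeping transcript depleted. We are reasonably confident that this will supply useful clones for qPCR confirmation.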